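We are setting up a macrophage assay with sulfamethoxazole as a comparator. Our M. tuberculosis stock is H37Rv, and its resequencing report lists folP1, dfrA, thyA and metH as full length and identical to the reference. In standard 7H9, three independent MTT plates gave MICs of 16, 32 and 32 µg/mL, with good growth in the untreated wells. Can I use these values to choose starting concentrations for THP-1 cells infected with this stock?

Yes, take 32 µg/mL as your working MIC. Ordinary broth can badly understate sulfonamide activity when a strain has a defective MetH methionine synthase, as CDC1551 does. Vitamin B12, which is absent from 7H9 but apparently available inside host cells, represses the alternative enzyme MetE and leaves such a strain unable to recycle methylfolate. Your stock has intact metH, so it retains a working synthase when B12 is present. You have no reason to repeat these plates with supplements.

Your replicates differ by only one doubling dilution, which is normal for this assay. Bracket the MIC with a twofold series, perhaps from 8 to 128 µg/mL, in your usual medium with 10% fetal bovine serum. Include vehicle controls, and check that uninfected macrophages tolerate the highest concentration. Plate lysates from treated and untreated wells at 0 and 72 hours, then compare the changes in log colony counts. Those counts will tell you how well the drug works inside cells, where uptake also matters.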